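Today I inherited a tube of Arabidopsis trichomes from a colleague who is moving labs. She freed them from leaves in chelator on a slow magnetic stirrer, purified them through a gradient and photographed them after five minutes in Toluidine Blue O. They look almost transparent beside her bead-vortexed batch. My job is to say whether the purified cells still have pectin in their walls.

Most people would first cut back the chelator, assuming it had stripped the pectin. But stirred trichomes stain slowly even after a gradient, probably because their walls are undamaged, while vortexed ones color in minutes. I need to wait longer.

I'll combine 20 µL of cells in PBS with 20 µL of 0.02% dye and allow at least an hour in darkness. Pinkish purple walls would indicate pectin, without excluding partial loss. Only if that stain and a separate Ruthenium Red stain are both weak will I suspect depletion and test chemically.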